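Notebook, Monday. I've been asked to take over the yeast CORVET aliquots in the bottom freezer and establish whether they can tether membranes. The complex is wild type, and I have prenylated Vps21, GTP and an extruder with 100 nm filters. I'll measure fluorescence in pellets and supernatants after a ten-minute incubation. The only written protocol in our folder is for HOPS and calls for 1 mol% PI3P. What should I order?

Most people would copy that protocol and swap the Rab. But CORVET needs high PI3P and the right surrounding lipids, so I could end up discarding healthy protein.

I'll order for the whole mixture, in mol%: PI3P 10, dilinoleoyl PC 37.6, dilinoleoyl PE 18, soy PI 18, dilinoleoyl PS 4.4, dilinoleoyl PA 2, ergosterol 8, dipalmitoyl CDP-diacylglycerol 1 and fluorescent PE 1. I needn't resolve why it works to use it. I'll assess the aliquots on these liposomes, counting only pelleting that exceeds both buffer-only and Vps21-free controls.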